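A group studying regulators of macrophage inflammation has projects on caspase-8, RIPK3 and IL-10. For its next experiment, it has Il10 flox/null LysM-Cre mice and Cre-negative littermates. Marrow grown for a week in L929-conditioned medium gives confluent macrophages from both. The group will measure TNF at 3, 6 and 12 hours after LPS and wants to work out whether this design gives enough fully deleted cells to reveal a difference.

Keep the flox/null donors and the existing medium. The reason follows from counting excisions.

Let each floxed allele recombine with probability p. Assuming independence, complete loss occurs in a fraction p of flox/null cells and p² of flox/flox cells. If deleted cells survive at a relative rate s, their share of a flox/null culture becomes ps / (ps + 1 − p).

The single excision can backfire when early loss makes s very small. This is the proposed trouble with Casp8, which myeloid progenitors need. For that gene, flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can work without necroptosis rescue, though reports conflict and it needs a local trial.

Here the target is Il10, and macrophages develop without it. Thus s is about one, the expression reduces to p, and p is at least as large as p². The usual design wins.

Confirm recombination by PCR and loss of IL-10 by ELISA after LPS, then compare TNF with the littermate controls as planned.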